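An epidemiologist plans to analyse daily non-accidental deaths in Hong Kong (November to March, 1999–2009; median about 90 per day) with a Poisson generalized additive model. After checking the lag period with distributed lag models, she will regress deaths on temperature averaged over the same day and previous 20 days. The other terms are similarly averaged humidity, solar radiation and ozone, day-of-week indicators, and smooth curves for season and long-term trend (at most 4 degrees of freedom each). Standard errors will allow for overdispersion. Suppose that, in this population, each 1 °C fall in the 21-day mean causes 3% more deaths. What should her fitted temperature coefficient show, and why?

A Poisson model works on the log scale, so 3% more deaths per degree of cooling corresponds to a slope of −ln(1.03), or about −0.030 per °C. With season and trend accounted for, this slope comes largely from comparing unusually cold three-week periods with milder ones at the same time of year. What matters is whether those periods differ in other ways that affect mortality.

Influenza is the obvious candidate, since it is omitted and its epidemics do not follow a fixed calendar. Its average seasonal rise is absorbed by the season curve, however, and any influenza deaths brought about by cold belong to the total effect of cold. Only epidemics that coincide with cold anomalies for other reasons cause bias. As a rough estimate, if residual influenza mortality has a standard deviation of 2–3% of deaths, temperature anomalies one of 1.5 °C, and their correlation is 0.2, the bias is about 0.3–0.4 percentage points per degree. Explaining most of the slope would need much larger epidemics tracking cold closely across ten winters, which is unlikely.

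The smooth curves could also compete with temperature, but four degrees of freedom cannot follow individual cold spells. They cost some precision while leaving ample variation among roughly 1,500 days.

Her fitted coefficient should therefore be negative and close to −0.03 per °C, a rate ratio of about 0.97 per degree of warming or 1.03 per degree of cooling. It represents the cumulative effect over lags 0–20, because lowering the mean by one degree is equivalent to lowering all 21 days by one degree.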